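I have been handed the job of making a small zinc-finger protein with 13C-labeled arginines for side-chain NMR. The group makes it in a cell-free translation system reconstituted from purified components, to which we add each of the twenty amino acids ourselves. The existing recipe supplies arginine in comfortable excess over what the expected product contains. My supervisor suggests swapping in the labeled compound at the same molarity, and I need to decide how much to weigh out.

Do I need extra? I would distrust a consumption estimate in living, non-auxotrophic E. coli, where labeling is sigmoidal, weak below about 40 mg/L and above 85% only at around 80–120 mg/L. Even those numbers vary by lab and need testing.

Our reaction, however, is built from purified components. It has no arginine biosynthesis, so what I pipette in is essentially all the ribosomes can use. The usual calculation holds. I will substitute the labeled arginine mole for mole, run the standard reaction, and confirm the product's intact mass as we always do.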